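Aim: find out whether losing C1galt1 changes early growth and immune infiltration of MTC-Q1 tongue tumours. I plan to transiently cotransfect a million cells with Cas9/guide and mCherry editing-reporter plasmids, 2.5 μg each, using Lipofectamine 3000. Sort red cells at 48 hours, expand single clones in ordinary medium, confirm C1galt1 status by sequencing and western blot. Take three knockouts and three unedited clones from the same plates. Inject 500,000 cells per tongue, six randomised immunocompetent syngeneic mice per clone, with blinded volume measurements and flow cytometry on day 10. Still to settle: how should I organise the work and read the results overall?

Let's write down what separates our two groups besides C1galt1. Both experience lipofection, Cas9, mCherry, sorting and cloning, so those effects should largely cancel.

Retained Cas9 might not cancel, since it could be immunogenic and edited cells may have received more plasmid. However, weeks of expansion dilute away plasmid and protein, and without drug selection stable expression should be uncommon. To mimic a consistent knockout effect, it would have to persist in most knockouts while sparing the controls. That is unlikely, and we can add Cas9 to the planned western and confirm that the red fluorescence has gone.

Clones also differ in their inherent growth and immune recruitment. That variation can be appreciable, but three independent clones per genotype let us see whether one oddity is driving the result. Our comparison is therefore three against three, with mice nested within clones.

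We can go ahead as designed. First we confirm disruption of every allele in the knockouts and intact sequence and protein in the controls, then bank the clones at similar passage and record their growth in culture. We balance genotypes across injection and harvest sessions. On day 10, we report volume and immune cells both per milligram and as proportions of CD45-positive cells, showing each clone separately. A shift shared by the knockouts beyond the spread among controls supports an effect of C1galt1 loss on early growth or infiltration, though not that one causes the other. A single outlier suggests a clonal effect, and overlapping groups leave modest effects unresolved.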